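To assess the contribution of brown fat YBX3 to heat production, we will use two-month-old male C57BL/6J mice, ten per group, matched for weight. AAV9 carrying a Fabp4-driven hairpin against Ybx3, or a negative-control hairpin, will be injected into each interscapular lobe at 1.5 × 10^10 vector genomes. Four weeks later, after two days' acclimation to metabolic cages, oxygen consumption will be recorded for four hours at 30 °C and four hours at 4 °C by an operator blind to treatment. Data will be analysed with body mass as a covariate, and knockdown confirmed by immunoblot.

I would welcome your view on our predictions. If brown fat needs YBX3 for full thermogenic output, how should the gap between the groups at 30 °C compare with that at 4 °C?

At 30 °C, mice are near thermoneutrality and brown fat receives little sympathetic drive, so reduced thermogenic capacity should cost little oxygen consumption. At 4 °C, metabolic rate rises roughly threefold and brown fat is strongly recruited, exposing any deficit.

The vector could act outside its target, since AAV9 can leak from the injection site and Fabp4 is also active in white fat and some macrophages and endothelium. However, the total dose of 3 × 10^10 genomes is roughly a tenth or less of usual systemic doses, and the promoter is weak in muscle fibres. Changing the answer would require substantial silencing across distant tissues, which is unlikely. Adding inguinal fat and muscle to the immunoblot would check this.

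The injection, capsid and hairpin load could also injure or inflame the depot. The control shares these exposures, and four weeks allows surgical effects to subside, so they are unlikely to create a cold-specific difference between groups.

The cold itself matters more, because it also recruits shivering and untreated brown fat depots, both of which consume oxygen. Complete compensation could hide a modest defect. However, an abrupt move to 4 °C places heavy demands on mice that are not cold-adapted, and the interscapular depot is their largest. Compensation is therefore more likely to narrow the gap from a substantial defect than to erase it, although a null result would not exclude a role for YBX3.

If brown fat needs YBX3, the gap should be small or absent at 30 °C and clearly larger at 4 °C, with knockdown mice consuming less oxygen and possibly losing more core temperature. The relevant test is the treatment-by-temperature interaction, adjusted for body mass, using readings taken after each temperature has settled. An equal gap at both temperatures would instead suggest a difference in basal metabolism or activity.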